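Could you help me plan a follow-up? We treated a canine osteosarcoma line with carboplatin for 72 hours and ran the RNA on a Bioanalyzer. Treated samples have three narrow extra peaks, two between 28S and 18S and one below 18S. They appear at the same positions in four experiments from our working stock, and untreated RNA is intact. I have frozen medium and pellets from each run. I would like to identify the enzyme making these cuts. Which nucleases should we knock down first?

Run a Mycoplasma PCR on that frozen material before ordering any knockdowns. Chemotherapy usually breaks rRNA in clean cells into a broad smear, and infection can replace the smear with a few narrow peaks. Your four experiments would all share an infection in the stock, and infected cells can give intact RNA until treated.

If the PCR is positive, repeat a dose and time series in clean cells, or cells you have cured and retested. Extract untreated controls alongside. A change from peaks to smear implicates infection. Keep those smeared samples, because degradation that grows with exposure beside intact controls is probably the real drug response. Score it as total abnormal area, diffuse signal included, divided by the combined 28S and 18S areas, and normalize to matched controls.

Pursue nucleases only if the peaks occur in clean cells, as they can during apoptosis. First confirm their origin by northern blot with probes to both ends of 28S. Evidence for the infection effect is narrow, so your own repeat must show whether it applies to dog cells.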